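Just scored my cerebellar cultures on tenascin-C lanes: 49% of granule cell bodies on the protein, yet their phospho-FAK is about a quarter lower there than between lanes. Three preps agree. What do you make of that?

It looks as though the cells sense tenascin-C without it changing where they sit at this dose. If the lanes cover half the area, 49% means no preference, and lower phospho-FAK fits tenascin-C's known ability to weaken integrin signalling. The results are compatible, and nothing suggests a failed assay.

Before building on it, I would check three things:

1. Confirm that the drop is per unit of FAK. Less spreading or different background on the lanes can change intensity, so subtract local background, normalise to total FAK, and compare with control protein lanes. Use each preparation as one replicate.
2. Find out whether the cells move enough to choose. On strong polylysine they may simply stay where they landed. Film them every 5 to 10 minutes overnight, and if they are stuck, reduce the polylysine or use microexplants on laminin.
3. Look at behaviours that cell body counts miss. Your existing images may show differences in neurite length or border crossing, and a film will give speed and pausing on each surface.

If motile cells still distribute evenly, try roughly threefold lower and at least fivefold higher coating concentrations, each with matched control lanes. The higher dose matters most, because a cue can shift signalling at a dose too low to stop or redirect cells, though that may not hold for tenascin-C. Should that also be flat, report reduced FAK phosphorylation without positional preference under these conditions, and use uniform coatings with a western blot to confirm the signalling effect.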